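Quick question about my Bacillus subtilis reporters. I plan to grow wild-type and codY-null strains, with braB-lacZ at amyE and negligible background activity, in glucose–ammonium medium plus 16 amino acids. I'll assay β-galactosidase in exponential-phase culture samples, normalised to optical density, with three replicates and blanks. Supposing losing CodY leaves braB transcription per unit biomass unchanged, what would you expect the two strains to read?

A wild-type cell growing exponentially with glucose, ammonium and a rich amino acid mixture is well supplied, so CodY is active, while the null cell experiences the same medium without that regulator. Each makes β-galactosidase and dilutes it by growth. Activity per unit optical density therefore reflects synthesis divided by the combined rates of dilution and decay.

One possible distortion is a difference in growth rate. With equal synthesis per unit biomass per minute, a slower strain would accumulate more enzyme. A twofold difference in reading would, however, require at least roughly a twofold difference in doubling time. A codY-null strain generally grows well in this kind of medium, so any such effect should be modest, and the growth curves will show it.

Another is that wild-type cells waiting after sampling could run short of oxygen or nutrients and relax CodY control. At exponential-phase densities the amino acids are unlikely to run out during brief handling, and the enzyme pool has accumulated over generations. A few minutes of altered expression would add little, particularly once samples are chilled or frozen.

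The two strains should therefore read about the same, with a mutant-to-wild-type ratio near one in Miller units and both above the blanks, provided the promoter is appreciably active. The absolute value cannot be predicted from these details. Equal readings would indicate no net effect of losing CodY under these conditions, although opposing direct and indirect effects on braB could still exist.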